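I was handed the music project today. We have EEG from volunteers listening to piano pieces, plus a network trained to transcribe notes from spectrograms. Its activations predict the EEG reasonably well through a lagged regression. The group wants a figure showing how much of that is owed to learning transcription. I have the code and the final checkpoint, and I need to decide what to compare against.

The usual shortcut is to permute the checkpoint's weights, but that can wipe out acoustic information an untrained network would retain, and I would count the loss as learning. I'll instead build default-initialized copies from several seeds, with identical preprocessing and no saved weights or normalization statistics. My figure will show the trained score minus their average. First, though, I'll regress the EEG on the network's input spectrogram using the same lags. The copies' early layers should land near that score. If they are far below it, I'll look for saturated or silent units.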